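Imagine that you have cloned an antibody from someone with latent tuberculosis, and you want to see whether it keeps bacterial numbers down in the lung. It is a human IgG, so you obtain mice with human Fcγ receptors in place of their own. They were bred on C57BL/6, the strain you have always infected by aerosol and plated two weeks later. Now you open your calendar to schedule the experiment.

Circle day 21. Your old date may mislead you, because these animals, with no treatment at all, can have fewer lung bacteria than wild-type mice at two weeks. By four, the gap closes. Harvest too soon and your antibody has little room to show its worth.

Inject 50 micrograms intraperitoneally the day before infection, then repeat on day ten to keep levels up. Won't the mice react against human IgG? Expect that around week four or five, after you have finished. This timing comes from just one laboratory, so check your own untreated animals.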